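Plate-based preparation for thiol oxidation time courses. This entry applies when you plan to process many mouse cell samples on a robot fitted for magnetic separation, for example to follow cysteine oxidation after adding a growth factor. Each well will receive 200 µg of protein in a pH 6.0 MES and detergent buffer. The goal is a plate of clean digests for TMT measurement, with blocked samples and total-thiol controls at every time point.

Program the robot for SP3, the capture of protein on carboxylate magnetic beads with ethanol. Include no pH adjustment before binding. Direct loading works in automated runs as it does by hand.

1. Lyse in 250 mM MES, pH 6.0, with 5% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide (NEM). Leave NEM out of the total-thiol controls, because their free cysteines must stay available.
2. Shear the DNA, then heat at 55 °C for 30 minutes. Shearing lowers viscosity for pipetting, and the incubation lets NEM block the exposed thiols.
3. Transfer 200 µg of protein in 200 µl to each well of a deep-well plate, still at pH 6.0. If an inherited script dispenses neutralizing buffer here, delete that command. Mouse cell protein binds well from this lysis buffer with or without NEM, so the addition needlessly uses time, tips and a reservoir.
4. Dispense 40 µl of beads at 50 µg/µl. Keep the stock suspended so that every well receives 2 mg.
5. Add 400 µl of absolute ethanol and mix. The ethanol drives capture, probably by aggregating protein onto the beads.
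6. Separate magnetically and wash twice with 80% ethanol. This clears detergent and excess NEM while the protein stays bound.
7. Digest on the beads in 50 mM HEPES, pH 7.7, with 2 µg each of trypsin and Lys-C per well. Trypsin needs the mildly alkaline buffer, and including Lys-C cuts missed cleavages by a third or more.
8. Move the digests to a fresh plate, elute the beads again and combine the two portions to recover peptides left behind.
9. Allow for a yield of about 100 µg or more per well. This figure includes washing, digestion and elution losses, so it does not measure binding and is no reason to alter step 3.
10. Take the pooled peptides forward, using mildly alkaline buffer when you reach TMT labeling.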